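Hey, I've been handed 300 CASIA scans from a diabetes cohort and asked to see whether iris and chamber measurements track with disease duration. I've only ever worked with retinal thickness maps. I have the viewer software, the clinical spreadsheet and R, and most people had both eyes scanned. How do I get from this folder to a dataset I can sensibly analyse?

Aim for one row per eye, and take 20 scans through the whole process first. The big difference from retinal maps is that most measurements depend on the scleral spur, which you need to check yourself.

1. Inventory the scans by ID, eye, date, protocol and lighting. Keep one scan type and exclude pharmacologically dilated eyes.
2. Set exclusions in advance, typically previous intraocular surgery, iridotomy, iris neovascularisation and drops affecting the pupil. Count these by disease duration, since cataract surgery will remove more longstanding cases.
3. Choose a few outcomes, such as chamber depth, AOD750 and iris thickness at 750 µm. Also export pupil diameter and lens vault.
4. Get an experienced grader to teach you spur placement, then correct spurs and boundaries masked to duration. Horizontal sections are least affected by eyelids. For iris volume, correct every radial slice, even on clear scans, because automatic outlines tend to clip the faint root and pupil margin, losing up to about a tenth. Automatic chamber volume is usually adequate. Check both on your first 20, as software versions may differ.
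5. Regrade 30 scans a fortnight later, aiming for an intraclass correlation above 0.8.
6. Export to CSV, join by ID in R, and check for duplicates, unmatched records and outliers.
7. With lme4, fit lmer(outcome ~ duration + age + sex + (1 | id)), which accounts for paired eyes. Add axial length and diabetes type if available.

Run it with and without pupil diameter, because diabetes shrinks the pupil and that alone changes iris shape. If grading time is tight, one randomly chosen eye per person loses little power.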